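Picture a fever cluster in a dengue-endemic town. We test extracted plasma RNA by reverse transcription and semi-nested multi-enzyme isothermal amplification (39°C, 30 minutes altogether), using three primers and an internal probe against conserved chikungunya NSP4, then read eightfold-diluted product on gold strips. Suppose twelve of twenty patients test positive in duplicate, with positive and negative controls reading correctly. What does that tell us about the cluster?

Acute chikungunya commonly produces a million or more RNA copies per mL of plasma. With roughly 10 µL of plasma represented in a reaction, that supplies at least ten thousand copies against a likely detection limit of tens to hundreds. True infections should therefore amplify comfortably within 30 minutes.

Cross-reaction deserves consideration because amplification at 39°C tolerates some mismatches. A test line, however, requires both productive priming and recognition by an internal probe, together covering roughly a hundred bases. Dengue and Zika are flaviviruses and would mismatch at dozens of positions, far beyond the few tolerated per oligonucleotide. Close alphaviruses, particularly o'nyong-nyong, are more credible, but would have to be causing an outbreak themselves to explain twelve positives. That is unlikely without local evidence.

Amplicon carryover is another possibility, since each positive reaction makes billions of copies. To explain the result, it would have to reach both replicates of twelve patients while sparing the negative controls, which is a poor fit for sporadic contamination.

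Chikungunya RNA is thus detected in 60% of those tested, which is strong evidence that the virus is circulating and is a major cause of the cluster. The other eight may have another illness or may have been sampled after viraemia declined, so serology would help. Dengue testing remains worthwhile because co-circulation and co-infection are possible. The cluster should be reported to public health authorities, with a few positives sent for routine reference confirmation.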